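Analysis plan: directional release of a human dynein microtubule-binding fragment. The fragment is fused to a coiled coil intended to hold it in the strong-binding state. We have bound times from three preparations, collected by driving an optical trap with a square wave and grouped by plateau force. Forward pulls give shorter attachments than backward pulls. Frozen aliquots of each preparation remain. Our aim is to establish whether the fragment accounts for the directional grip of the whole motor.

The primary analysis will use new slow-ramp measurements on those aliquots. Plateau lifetimes assume that loading history is irrelevant, but abrupt steps may themselves induce asymmetry. Trimming early releases would not undo such a change.

We will sweep the stage beneath a stationary trap at a nominal 5.5 pN/s in both directions, retaining only attachments initiated at zero load. Linear fits to each event's last 200 ms will supply the actual loading rate r(F). Off-rates will be estimated as k(F) = r(F)p(F)/S(F), with p the density of rupture forces and S their survival function. We will report bootstrap intervals and a Kolmogorov–Smirnov comparison of forward and backward rupture forces.

The complete motor domain without nucleotide will serve as the positive control. Because fusion may not fix the helix registry, we will also compare cross-linked fragment with similarly cross-linked motor domain.

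Asymmetry will be attributed to the fragment only if ramps show it. Any disagreement with square-wave rates in either direction will be reported as protocol dependence. Its mechanism is unsettled, so we would then vary the step's rise time.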